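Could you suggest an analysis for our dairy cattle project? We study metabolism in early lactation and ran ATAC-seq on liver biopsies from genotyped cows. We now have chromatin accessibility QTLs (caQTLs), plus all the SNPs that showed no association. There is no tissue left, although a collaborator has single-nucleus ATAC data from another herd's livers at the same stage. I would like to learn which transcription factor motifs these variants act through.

Most people would first compare every caQTL with controls from every peak. That favors liver-wide factors, while one confined to Kupffer cells can disappear among variants in regions it never uses.

Keep that run for comparison, since the benefit of splitting is not established for every tissue. Then derive each cell type's accessible regions from your collaborator's nuclei. The different herd is no obstacle. Within each region set, test whether caQTLs alter each motif more often than non-associated SNPs, correcting across all comparisons. Above all, confine the controls to that set too, or you will confuse its usual motifs with genetic effects.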